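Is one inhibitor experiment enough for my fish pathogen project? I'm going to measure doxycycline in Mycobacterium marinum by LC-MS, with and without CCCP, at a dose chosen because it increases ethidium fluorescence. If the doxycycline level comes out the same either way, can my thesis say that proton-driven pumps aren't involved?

No. In M. abscessus, CCCP can boost ethidium without detectably changing linezolid, even though a transporter from a proton-driven family limits that drug. Your pairing therefore needs checking. Run dye and drug from one culture, with and without CCCP, under your LC-MS assay's density, medium and timing.

A workable next step is to knock down each candidate, measure doxycycline, and measure again after restoring a guide-resistant copy. A rise that reverses implicates the protein, without proving that it pumps. Write "no detectable CCCP effect" and leave those pumps in contention.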